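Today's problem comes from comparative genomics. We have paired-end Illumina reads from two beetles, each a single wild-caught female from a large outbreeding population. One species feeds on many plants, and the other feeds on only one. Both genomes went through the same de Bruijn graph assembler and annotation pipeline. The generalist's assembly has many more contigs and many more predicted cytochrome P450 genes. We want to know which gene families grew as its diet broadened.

Map each beetle's reads back to its assembly, and check depth and heterozygosity before you compare gene counts. At roughly 1% heterozygosity or more, alleles can assemble separately and pass for extra genes. One small parameter change can shatter an assembly, adding about half again in redundant fragments while losing real sequence. Discarding short contigs cannot recover that loss.

So estimate haploid size and heterozygosity from the raw k-mer spectrum, and assemble at several neighboring settings. After mapping, remove duplicates, call variants, and divide SNP count by sequence length. Excess length with too few SNPs indicates expansion, because each read finds its own allele. Keep the contiguous assembly closest to your estimates.

Now compare the P450 regions with their matches in that best assembly, at 98% identity, counting each reference base once. Longer, shallower, less heterozygous regions suggest false copies. The reverse suggests merged paralogs, which you seek at about 80% identity.

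These magnitudes rest on limited evidence, so see how much your own counts move between settings. Differences between assemblies of the same reads cannot reflect diet.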